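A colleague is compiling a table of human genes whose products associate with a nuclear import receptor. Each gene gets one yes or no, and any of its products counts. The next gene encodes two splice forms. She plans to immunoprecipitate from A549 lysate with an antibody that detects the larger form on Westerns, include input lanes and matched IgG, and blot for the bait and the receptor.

The plan fits the question. An antibody that looks selective on a Western can bring down a second splice form in a pulldown, as one against PKM2 does, and IgG will not reveal it. That calls for knockout lysate when a partner is being credited to a particular form. Her table, however, counts any product of the gene, so capturing both forms would leave the entry unchanged. She should proceed with her usual controls and enter yes if the receptor reproducibly comes down with the bait, clearly above IgG.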